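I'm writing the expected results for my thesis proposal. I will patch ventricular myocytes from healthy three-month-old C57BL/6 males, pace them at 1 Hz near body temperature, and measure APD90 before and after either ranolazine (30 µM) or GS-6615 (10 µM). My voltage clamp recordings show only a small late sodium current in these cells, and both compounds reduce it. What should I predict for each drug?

Most people would predict the same for both, either slight shortening or nothing, since the current is small and mice have little IKr for ranolazine to block. Instead, predict **prolongation with ranolazine and shortening with GS-6615** (eleclazine). Ranolazine presumably acts on additional, unidentified currents. Eleclazine is more selective, and its effect in healthy cells suggests that basal late current helps set APD90, so base your test on it. The evidence is thin, so commit only to directions until you have piloted both drugs against each cell's baseline and time-matched vehicle controls.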